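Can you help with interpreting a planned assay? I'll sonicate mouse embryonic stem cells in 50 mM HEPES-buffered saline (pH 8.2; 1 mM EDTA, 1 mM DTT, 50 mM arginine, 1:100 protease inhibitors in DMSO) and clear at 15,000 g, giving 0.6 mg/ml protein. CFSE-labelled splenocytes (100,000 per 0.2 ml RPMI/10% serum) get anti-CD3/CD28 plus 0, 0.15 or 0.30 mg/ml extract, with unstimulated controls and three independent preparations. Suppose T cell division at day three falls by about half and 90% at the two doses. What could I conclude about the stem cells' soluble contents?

I first want to know how much of each well is extract. From a 0.6 mg/ml stock, the two doses require 50 and 100 µl per 200 µl, so the cultures are 25% and 50% lysis buffer. Unless the zero-dose wells receive that buffer too, its effects won't cancel, and they will rise exactly in step with protein dose.

Is that enough to matter? I get 0.25 and 0.5 mM EDTA. RPMI with serum contains roughly 0.7 mM calcium, falling to about 0.5 and 0.35 mM after dilution. EDTA could therefore bind about half the calcium at the low dose and nearly all at the high dose, while also sequestering zinc. T cell activation needs sustained calcium entry, so this alone could plausibly produce the whole pattern.

I'm also adding 12.5 and 25 mM arginine, 0.25 and 0.5 mM DTT, 0.25% and 0.5% DMSO, and substantial protease inhibitor concentrations, while diluting the nutrients. The DMSO alone might be tolerated, but the inhibitors could well impair survival or division over three days. Independent preparations would all reproduce these effects, and unstimulated controls wouldn't expose them.

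I couldn't conclude that the stem cells contain an inhibitor, because buffer alone is likely to suppress division strongly. I would exchange the extract into PBS or medium, concentrate it to keep additions below about 5%, and compare it with identically processed buffer at matched volumes, measuring viability too. Exchange loses small metabolites, but surviving suppression would support a macromolecular inhibitor, and a fibroblast extract would test whether it is particular to stem cells.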